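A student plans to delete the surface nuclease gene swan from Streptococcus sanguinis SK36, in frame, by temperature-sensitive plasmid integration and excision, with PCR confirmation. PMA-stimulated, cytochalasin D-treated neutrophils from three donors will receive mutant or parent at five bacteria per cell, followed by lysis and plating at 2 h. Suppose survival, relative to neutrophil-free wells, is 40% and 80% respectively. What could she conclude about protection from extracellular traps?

PMA induces neutrophils to release extracellular traps, and cytochalasin D suppresses phagocytosis, so the assay mainly measures what happens to bacteria outside the cells. Expressing each strain's count relative to its own neutrophil-free wells allows for ordinary differences in growth and plating. The in-frame deletion also makes disruption of downstream genes unlikely.

On that basis, the parent loses 20% of its recoverable colony-forming units and the mutant loses 60%. Removing swan has halved survival.

PMA also triggers an oxidative burst and granule release, so we should consider whether these could explain the gap. Both strains face the same oxidants and granule proteins, however. For these to produce the difference independently of traps, deleting a surface nuclease would have to make the bacterium substantially more sensitive to them by some separate route. There is no particular reason to expect that, whereas the enzyme has a direct way to act on traps, whose scaffold is DNA. Adding DNase I, which should restore the mutant's survival, and restoring the gene would be natural confirmations of that mechanism.

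Provided the difference holds across the three donors, she could reasonably conclude that swan helps protect S. sanguinis from neutrophil extracellular traps, roughly doubling survival under these conditions, most likely because its nuclease digests the DNA that holds the bacteria against antimicrobial proteins.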